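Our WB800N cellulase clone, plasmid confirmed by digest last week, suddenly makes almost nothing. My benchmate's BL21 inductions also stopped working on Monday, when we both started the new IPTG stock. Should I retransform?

No, don't retransform yet. Two different hosts failing as soon as they shared a new IPTG stock makes that stock the clear suspect. It may be too dilute from a weighing or calculation slip, made from the wrong bottle, or made from degraded powder.

Set it aside and borrow an aliquot that is working for someone else. Otherwise, make a fresh 1 M stock, preferably from a different bottle: dissolve 2.38 g in water to 10 mL, filter sterilise and freeze in aliquots at -20 °C.

To confirm, grow your clone with selection to an OD600 of about 0.6 to 0.8 and split it three ways: no IPTG, suspect IPTG and good IPTG, at your usual concentration (typically 1 mM). Have your benchmate do the same, since BL21 should give an answer on a gel after about three hours. Assay your supernatants at the usual harvest time, including an old active sample or commercial cellulase to check the assay.

- If only the good IPTG works, discard the suspect stock, warn anyone else using it and carry on with your clone.
- If neither works in either host, try IPTG from another lot if you haven't already, then check what else you share, particularly the medium batch and the shaker's actual temperature.
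- If BL21 recovers but yours doesn't, streak your glycerol stock onto fresh selective agar and test three or four colonies. Patching them onto CMC agar with good IPTG makes this easy: grow overnight, stain with 0.1% Congo red, wash with 1 M NaCl and compare halos with the empty host, which has some endoglucanase activity of its own.

Retransform only if those colonies fail too, and sequence the promoter and insert first, because a digest misses point mutations.

Before any of this, ask whoever made the stock what they weighed. If it was made at 100 mM and used as 1 M, you may have your explanation in a minute.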